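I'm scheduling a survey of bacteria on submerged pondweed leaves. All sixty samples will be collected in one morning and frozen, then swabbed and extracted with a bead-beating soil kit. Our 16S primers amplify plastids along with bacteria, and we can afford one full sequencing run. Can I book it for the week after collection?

Seasonal drift often complicates such schedules, but one morning's collection removes it.

Your date depends more on the fact that you'll rub delicate tissue containing a sequence your assay accepts. Injured host cells probably leak that sequence into whatever is collected. Pondweed chloroplasts could therefore occupy much of your only run, leaving too few bacterial reads for the survey.

I can only suspect this in pondweed, but on frozen kelp a wash can give fewer chloroplast reads than a swab, and bead-free kits fewer than soil kits. Kelp also rewards inhibitor removal over DNA yield.

Allow time for a small sequenced pilot on spare frozen leaves. In triplicate, compare swabbing with two hours' shaking at 25 °C in phosphate-buffered saline plus 1% detergent–enzyme biofilm remover. Spin the wash at 300 × g for 15 minutes, then pellet its supernatant at 10,000 × g for 10 minutes. Test GeneJET Genomic against your kit, and book the run once you know which combination amplifies reliably and gives the most bacterial reads.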